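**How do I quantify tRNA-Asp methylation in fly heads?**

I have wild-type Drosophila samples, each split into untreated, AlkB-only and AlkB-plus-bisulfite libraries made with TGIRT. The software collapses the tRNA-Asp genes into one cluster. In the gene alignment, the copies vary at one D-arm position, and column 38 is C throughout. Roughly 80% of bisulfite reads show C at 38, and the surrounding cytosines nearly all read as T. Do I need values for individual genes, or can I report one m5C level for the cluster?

Most people would start by calculating C/(C+T) from the pooled bisulfite reads, and for your cluster that is the right choice.

It becomes misleading when some expressed genes encode T at the position being scored. Their transcripts may carry a modified uridine, typically acp3U at 20, 20a or 20b, that AlkB cannot remove and TGIRT often reads as C. The pooled count then suggests methylation even when there is none. Your alignment has C in every copy at 38, so no transcript can contribute in that way. The D-arm difference does not affect this column.

You can proceed as usual.

1. Extract the C and T counts at position 38 from each AlkB-plus-bisulfite library. Make sure you are using standard tRNA numbering, since the coordinate in a reference sequence can differ from it.
2. Look at the same position in the untreated and AlkB-only libraries. It should read almost entirely as C, which is a quick check on the alignment.
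3. Confirm conversion across the molecule. Runs of retained C in stems, away from known sites, would suggest that structure had protected the RNA. Your converted neighbours are reassuring. Do not judge conversion from the extreme 5′ end, where trimming leading Ts can create apparent retention.
4. Calculate C/(C+T) for each sample. The share of transcripts encoding C is 1, so there is no dilution to correct and no uridine background to subtract.
5. Check that the site makes biological sense. Position 38 of tRNA-Asp is a well-established m5C site.
6. Report the mean and spread across biological replicates, along with coverage and background conversion.

You can describe the result as about 80% m5C38 in the tRNA-Asp cluster. That is an average weighted by each member's share of the reads, and you would need to separate the genes only to ask whether their methylation levels differ.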